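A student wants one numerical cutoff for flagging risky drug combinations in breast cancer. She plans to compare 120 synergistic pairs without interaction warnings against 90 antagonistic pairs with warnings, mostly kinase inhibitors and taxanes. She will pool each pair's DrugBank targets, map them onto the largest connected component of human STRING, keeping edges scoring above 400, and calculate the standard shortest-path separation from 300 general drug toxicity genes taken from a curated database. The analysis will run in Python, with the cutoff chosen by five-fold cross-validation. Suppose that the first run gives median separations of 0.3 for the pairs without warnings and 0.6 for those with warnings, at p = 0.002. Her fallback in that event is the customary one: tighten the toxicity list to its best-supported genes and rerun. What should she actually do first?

The result runs against the hypothesis, since a larger separation places the warned pairs farther from the toxicity genes. A noisy toxicity list is a weak explanation. Both groups were scored against the same list, and irrelevant genes would more readily blur a difference than reverse it. The STRING threshold is also shared. What changes between the groups is the target sets, which can differ in ways unrelated to risk.

Standard separation is the mean nearest-neighbour distance between two sets, minus half the sum of their internal distances. The toxicity set's internal distance is constant, but that of the targets is not. Taxanes bind tubulins, and kinase inhibitors often hit related kinases, so their targets tend to be close neighbours in STRING. An internal distance smaller by 0.6 would produce the entire 0.3 gap with no change in distance to the toxicity genes. Target number and connectivity matter too, because the cross distance is dominated by 300 genes each finding its nearest target, and more targets or better connected ones shorten that trip.

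The score may therefore be recognising drug class or annotation depth. The small p value does not exclude this, particularly if drugs recur across pairs, and ordinary cross-validation would reward the same shortcut. Warnings also coincide completely with antagonism in this design, so even a surviving difference could not be assigned to risk alone. A shorter gene list repairs none of this, and choosing it after seeing the result invites tuning toward the expected sign.

Target structure is a plausible cause rather than a demonstrated one, but the case for examining it first is strong. She should keep the list fixed, postpone the cutoff, and split the existing scores into their cross-distance and within-target terms, comparing groups at similar target count, degree and drug class. If the gap lies in the internal term or disappears on matching, raw separation should not be used to flag risk.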